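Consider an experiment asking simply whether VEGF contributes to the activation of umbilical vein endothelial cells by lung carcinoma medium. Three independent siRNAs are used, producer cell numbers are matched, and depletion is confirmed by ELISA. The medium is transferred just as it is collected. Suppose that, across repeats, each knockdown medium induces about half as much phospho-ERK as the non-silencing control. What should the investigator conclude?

Conditioned medium can contain much more stimulus than cells need to respond, so a successful knockdown may go unnoticed at full strength. When undiluted control and knockdown media give similar responses, they should therefore also be compared at an identical dilution before the factor is dismissed. Here, however, the undiluted media already differ clearly, and independent siRNAs agree. Since the question is only whether VEGF contributes, dilution is unnecessary. The investigator should report the undiluted comparison and conclude that VEGF contributes to the ERK response.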